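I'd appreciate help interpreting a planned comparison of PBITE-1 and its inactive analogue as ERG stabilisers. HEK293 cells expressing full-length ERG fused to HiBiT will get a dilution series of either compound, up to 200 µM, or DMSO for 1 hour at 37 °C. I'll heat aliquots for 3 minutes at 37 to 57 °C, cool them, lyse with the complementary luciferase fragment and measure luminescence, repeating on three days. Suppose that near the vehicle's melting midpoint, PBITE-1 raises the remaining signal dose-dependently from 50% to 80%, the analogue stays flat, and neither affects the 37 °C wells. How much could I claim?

Let's imagine that we claim stabilisation and native ERG turns out not to respond. Every well contains the fusion, so our controls cannot see an effect of the tag. But HiBiT is only eleven residues on full-length ERG, and its large partner arrives after heating. Any baseline change in melting is shared by all treatments. To mislead us, the tag would have to create a response that distinguishes PBITE-1 from its analogue, which is unlikely.

We might also suspect that 200 µM compound alters luciferase activity, ERG abundance or cell integrity. Going from 50% to 80% requires a 1.6-fold gain, though, and an artefact that large should show in the 37 °C wells. Indirect stabilisation through a partner or modification could escape that check, although the short exposure and flat analogue make binding the simpler reading.

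We can therefore claim that PBITE-1 dose-dependently stabilises tagged ERG against heat in intact HEK293 cells, while its analogue does not, which is good evidence of cellular target engagement. We should report the effective concentrations and the apparent melting shift from the full curves. The result does not by itself give a binding affinity, prove direct contact or show inhibition of ERG function.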